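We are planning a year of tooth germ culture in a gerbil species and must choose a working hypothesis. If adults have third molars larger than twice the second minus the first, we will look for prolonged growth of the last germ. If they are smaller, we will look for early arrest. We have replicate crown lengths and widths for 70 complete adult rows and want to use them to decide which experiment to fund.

The choice assumes that the departure has a single sign, so consider how that sign arises.

A crown grows both along and across the jaw. Let a and b be the lengths of M2 and M3 relative to M1, and let p and q be their relative widths. Their relative areas are then ap and bq.

The inhibitory cascade predicts M3 = 2M2 − M1, giving the deviation D = (M3 − 2M2 + M1)/M1. Substitution gives:

D(length) = b − 2a + 1

D(area) = bq − 2ap + 1

D(area) − D(length) = b(q − 1) − 2a(p − 1)

A narrow third molar or a wide second one therefore pulls the area deviation downward. Width differences of several percent can reverse a modest excess in length, sending you to the opposite experiment. Neither measure is established as the right one. Reversal has been documented too narrowly to predict for gerbils, so calculate both.

First, average the replicates and multiply length by width. Compare sexes and localities, treating a ratio's coefficient of variation above roughly 15% as a warning of mixing, provided third molars always form.

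Next, compute both deviations for every animal and bootstrap a 95% interval for each mean.

Dividing the prediction by M1 gives a line with slope 2 and intercept −1. Test it for each measure by reduced major axis regression of M3/M1 on M2/M1.

Taking variances and covariances gives three checks that rows actually vary along that line. These need at least 40–50 complete rows and an allowance for measurement error:

Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)

Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)

Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

Finally, write down each measure's direction. Apply your funding rule only if both intervals fall on one side of zero. Otherwise, examine p and q first, because the thing needing explanation may be crown shape.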